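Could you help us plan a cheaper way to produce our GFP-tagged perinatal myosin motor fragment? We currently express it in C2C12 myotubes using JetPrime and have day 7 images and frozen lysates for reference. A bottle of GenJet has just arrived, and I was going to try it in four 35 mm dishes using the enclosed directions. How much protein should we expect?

Expect very little if you follow the enclosed suspension protocol, because the replated cells differentiate badly. Keep the monolayer intact and you can plan on roughly three quarters of an optimized JetPrime yield, at a little over a quarter of the reagent cost per unit of protein.

Let your myoblasts reach about 95% confluence. For each dish, rest 2 µg DNA with 8 µL GenJet in 200 µL serum-free DMEM at room temperature for 15 minutes. Aspirate the dish, cover the attached cells with a second 200 µL of serum-free DMEM, and add the complexes drop by drop. Give them 20 minutes at 37°C, then add 2 mL warm growth medium. After another 3.5 hours, rinse with PBS and switch to your differentiation medium, using 2% horse serum and 1 µM insulin. Refresh it daily and collect on day 7.

Those yield and cost estimates have little evidence behind them and may not hold for your fragment. Check that myotubes form, then blot equal amounts of old and new lysate before switching reagents permanently.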